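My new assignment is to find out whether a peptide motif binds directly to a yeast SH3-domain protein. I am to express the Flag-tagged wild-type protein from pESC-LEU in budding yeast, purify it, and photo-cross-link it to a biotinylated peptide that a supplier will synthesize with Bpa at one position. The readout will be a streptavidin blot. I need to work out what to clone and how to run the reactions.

Seeing pESC-LEU and Bpa together reminds me of the leucine tRNA gene next to that vector's LEU2 marker. Bench experience, though no documented comparison, says it greatly reduces Bpa incorporation when yeast have to insert the amino acid at an amber codon. That is why people delete the HpaI–SfoI segment for such work.

My Bpa goes into the peptide by chemical synthesis. The yeast only make a wild-type protein, with no internal amber codon and no engineered tRNA. However the vector interferes with incorporation, it has no incorporation step to act on here. The stock plasmid is right for the job, so my steps are the usual ones.

1. I will clone the coding sequence in frame with Flag under the vector's galactose-inducible promoter and sequence the insert.
2. I will select transformants on medium lacking leucine, grow them in raffinose and induce with 2% galactose.
3. I will lyse the cells in the cold with protease inhibitors, capture the protein on anti-Flag resin, wash it and elute with Flag peptide.
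4. I will mix a fixed amount of protein with a series of Bpa peptide concentrations and let them bind on ice in dim light.
5. I will include the normal binding controls, which are a reaction kept dark, one without protein, and one with excess unlabeled peptide as competitor.
6. I will irradiate on ice at 365 nm, separate the reactions by SDS-PAGE, and probe with streptavidin for the peptide and anti-Flag for loading.

Direct, specific binding should give a biotin signal at about the protein's size that requires light and fades with competitor. I will order the peptide today and clone straight into unmodified pESC-LEU.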